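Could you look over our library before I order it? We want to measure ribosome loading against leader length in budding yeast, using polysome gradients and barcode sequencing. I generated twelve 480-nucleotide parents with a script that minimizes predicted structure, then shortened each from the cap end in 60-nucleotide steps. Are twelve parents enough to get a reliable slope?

More parents will not remove a bias they all share. Your script may favor cytosine-rich motifs that inhibit initiation, and their growing number could make length look severalfold more costly than it is.

Regenerate the parents with known repressive motifs and upstream start codons prohibited, even across joins. Disallowing neighboring cytosines is a fallback, although an untested one. Give every member the same first 45 or so nucleotides and start context, and shorten internally, because changing the cap end can change recruitment. Before ordering, plot motif count against length and confirm that it stays at zero.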